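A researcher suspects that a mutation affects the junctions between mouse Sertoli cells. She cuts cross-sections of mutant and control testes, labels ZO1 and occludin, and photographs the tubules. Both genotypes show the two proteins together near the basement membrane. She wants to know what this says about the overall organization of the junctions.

Concluding that organization is preserved could pass a severely disrupted mutant as normal. The junctions form a mesh parallel to the tubule wall. Slicing a connected line leaves a dot or arc, and so does slicing a fragment. If fragments retain both proteins, colocalization survives too.

Continuity must therefore be seen face-on. Stain whole-mount tubules for ZO1, acquire confocal stacks and project only the near junctional layer, since the opposite wall could mask breaks. Compare cell outlines across several regions per animal, requiring unbroken networks in controls prepared alongside.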